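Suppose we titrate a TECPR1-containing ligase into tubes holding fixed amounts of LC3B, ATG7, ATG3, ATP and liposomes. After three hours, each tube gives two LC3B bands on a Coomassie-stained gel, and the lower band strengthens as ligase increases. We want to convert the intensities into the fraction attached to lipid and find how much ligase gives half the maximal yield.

Start with three pools: unmodified LC3B (U), the AMPylated intermediate made by ATG7 (A), and lipidated product (L). Their total is T. When A and L migrate together,

lower band / total = (A + L) / T.

This exceeds the desired L/T by A/T. Removing ATP sets both A and L to zero, revealing nothing about their proportions. Removing ATG3 eliminates only L, exposing A. However, added ligase may deplete A, so that control supplies no constant to subtract.

Solubility provides the missing measurement, because only L is anchored to membranes. Using precleared proteins, centrifuge the finished reactions without detergent at approximately 180,000 × g for 30 minutes. Separate the fractions immediately and completely, adjust them to identical volumes, and load equally. With linear, background-corrected staining, the lower pellet band measures L and the supernatant bands measure U and A. Therefore,

**% lipidated = 100 × lower pellet band / all LC3B bands across both fractions.**

This assumes complete liposome recovery and negligible sticking. Test the former with fluorescent lipid and the latter with no-ATG3 and no-liposome pellets.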